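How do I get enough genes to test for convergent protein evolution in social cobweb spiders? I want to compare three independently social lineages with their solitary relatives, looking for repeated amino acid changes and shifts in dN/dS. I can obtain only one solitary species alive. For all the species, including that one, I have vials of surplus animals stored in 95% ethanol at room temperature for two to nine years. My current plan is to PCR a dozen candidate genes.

The usual move with alcohol collections is to amplify a few genes from DNA, on the assumption that the RNA is gone. That restricts your search to genes you already suspect and leaves little background against which to judge convergence. Cobweb spiders stored like yours can give sequenceable RNA, and screened extracts yield a few thousand shared single-copy orthologs.

Start with a small comparison:

1. Put vouchers aside, because you will destroy each animal you extract. From the species available alive, take a few stored individuals of different storage ages and one fresh control.
2. Blot each on filter paper and grind it in a 1.5 ml tube over liquid nitrogen. Extract with 900 µl of TRIzol and 8 µl of glycogen.
3. Run capillary electrophoresis and record how many extracts look good. Examine the whole profile, since many arthropods have naturally broken 28S rRNA that skews the automatic score.
4. Make and amplify cDNA from those extracts, prepare libraries, select 500–700 bp fragments, and sequence 250 bp paired ends.
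5. One workable pipeline is Trinity or rnaSPAdes, CD-HIT at 90% identity, and annotation against published spider data. Remove prey and microbial transcripts, then run HaMStR with OrthoDB and OMA groups at an E-value below 1e-20.
6. Compare ortholog counts and complete BUSCOs, the conserved arachnid benchmark genes, at equal depth. Expect overall BUSCO recovery near 90%, though partial genes could contribute to that.

If the control fails too, fix the procedure before judging the collection. If only the stored spiders fail, move to DNA sequencing or new collecting. If some fail screening while the others approach the control, allow extra animals per species.

When the comparison is favourable, sequence the remaining species, build the tree from alignments of at least 200 amino acids with no more than 50% missing data, and run your convergence tests across the shared genes.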